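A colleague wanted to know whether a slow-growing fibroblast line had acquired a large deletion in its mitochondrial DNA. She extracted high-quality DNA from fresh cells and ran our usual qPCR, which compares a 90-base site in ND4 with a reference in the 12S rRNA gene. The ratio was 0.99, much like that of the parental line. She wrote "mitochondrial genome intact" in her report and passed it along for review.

Her result supports only "no loss detected at the ND4 site." A deletion that spares both targets leaves their ratio unchanged, and another short target would still leave most of the circle unexamined.

She should cover the genome with overlapping 1–2 kb amplicons, quantify each against its own standard curve, and divide by a similarly sized reference in a retained region. She should then compare the lowest ratio with repeated parental measurements, since averaging would bury a local loss. Any drop needs sequencing. Rare deletions, or small ones sparing primers and probes, can still escape.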